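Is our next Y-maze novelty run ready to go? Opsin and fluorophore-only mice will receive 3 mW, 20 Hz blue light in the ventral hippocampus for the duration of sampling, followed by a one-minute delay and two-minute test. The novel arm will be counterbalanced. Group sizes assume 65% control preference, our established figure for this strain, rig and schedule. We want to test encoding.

A favourite arm is the usual concern, and your counterbalancing handles it.

I also checked the borrowed baseline, because a sham that depresses performance can leave a treatment nothing to reduce. In this maze, that danger arises with light during the delay and test, which can bring even opsin-free mice to 50%, probably by drawing them away from exploring. A sample-phase figure would then promise a margin that might not exist.

Your pulses finish with sampling, a minute before scoring starts. Controls retain their novelty preference with that timing, and your 65% belongs to the very schedule you will use. Keep your group sizes and run it as written, with the normal analysis.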